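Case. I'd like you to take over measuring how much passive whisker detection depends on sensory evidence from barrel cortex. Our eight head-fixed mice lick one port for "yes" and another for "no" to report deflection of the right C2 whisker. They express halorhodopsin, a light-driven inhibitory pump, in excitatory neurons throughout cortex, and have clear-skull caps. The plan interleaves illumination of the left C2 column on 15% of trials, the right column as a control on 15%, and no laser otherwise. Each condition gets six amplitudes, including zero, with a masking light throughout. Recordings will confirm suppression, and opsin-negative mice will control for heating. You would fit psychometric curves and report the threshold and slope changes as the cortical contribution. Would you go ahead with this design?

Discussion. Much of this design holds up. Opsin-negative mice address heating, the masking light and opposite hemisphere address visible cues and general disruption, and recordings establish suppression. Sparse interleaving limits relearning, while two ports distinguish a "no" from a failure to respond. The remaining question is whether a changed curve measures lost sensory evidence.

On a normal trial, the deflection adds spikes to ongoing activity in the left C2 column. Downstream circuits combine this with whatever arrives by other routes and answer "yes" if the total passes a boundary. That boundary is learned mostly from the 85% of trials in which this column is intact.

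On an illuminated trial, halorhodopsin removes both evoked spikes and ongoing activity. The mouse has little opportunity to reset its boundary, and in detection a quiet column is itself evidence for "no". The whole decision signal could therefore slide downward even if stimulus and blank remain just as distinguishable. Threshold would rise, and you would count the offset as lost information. Could illuminating the right column produce an offset too? It carries little evidence about this whisker, but it has ongoing activity, and downstream targets on the two sides inhibit each other. If the decision depends on their balance, silencing the right could promote "yes" just as silencing the left promotes "no". Your control would then exaggerate the deficit.

That possibility also suggests a remedy. Silencing both columns together should restore the balance while still removing the cortical response to the whisker. A deficit caused by missing evidence would persist, and one caused by imbalance would shrink. Fitting slope and criterion to one-sided data is a weaker substitute, since a large shift leaves few false alarms and may push the plateau beyond your six amplitudes.

I would go ahead only with simultaneous bilateral silencing added. Give left, right and bilateral illumination about 12% of trials each, at all amplitudes including zero, with the same light at each site, and compare each with no laser.

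This bias is not seen consistently across labs, so treat it as a risk and check your own blanks. False alarms should fall with left silencing, rise with right silencing and sit near baseline with both. Once that cancellation holds, I would report the bilateral sensitivity loss as the sensory contribution, expecting it to be smaller than left silencing suggests.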